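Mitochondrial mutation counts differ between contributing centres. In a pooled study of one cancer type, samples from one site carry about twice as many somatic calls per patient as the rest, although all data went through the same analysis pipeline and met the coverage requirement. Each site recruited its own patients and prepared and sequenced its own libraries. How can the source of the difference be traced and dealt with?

The likeliest cause is sample handling, library preparation or sequencing at that site. Systematic errors below about 5% can survive deep coverage, two callers, a matched normal and requiring support on both strands. The quickest test is to compare allele fractions and substitution types by centre, then recount at thresholds of 3, 5 and 10%. An excess that disappears as the threshold rises is probably technical. Check too whether it affects every patient or just a few samples or batches.

The extra calls usually identify the cause. Low-level C>T and G>A changes in fixed tissue suggest deamination, while G>T and C>A changes with read orientation bias suggest oxidation during shearing. Orientation filters help, as does remaking libraries with DNA repair. Excess low-level T>G and A>C changes also suggest an artefact, though they don't identify its source. Calls at known haplogroup positions suggest contamination or, if nearly homoplasmic, a mismatched normal, so run Haplocheck, confirm pairing with nuclear SNPs, and replace or exclude failures. The same low-level calls recurring across patients suggest nuclear copies of mtDNA or primer artefacts, which should be masked across all sites.

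Ask each centre about preservation, enrichment, DNA input, PCR cycles and the source of normal tissue. Compare deduplicated depth in both tumours and normals, since deeper tumour data yield more low-level calls, real or not, and shallow normals let inherited heteroplasmies pass as somatic. Downsampling to a common depth tests this.

If the calls look authentic, mostly transitions with the usual mitochondrial strand asymmetry, compare age, tumour purity, subtype and prior treatment. The decisive experiment is to have ten to twenty DNA samples from that site and another prepared and sequenced at both. An excess that follows the laboratory is technical, while the same variants appearing in both point to the specimens or patients.

Default to a 5% threshold, which sacrifices some real mutations, and go lower only if each centre's added calls match the substitution spectrum above 5%. Apply the resulting filters uniformly, include centre and the clinical covariates in a negative binomial model of counts, and show results with and without that site. If no material remains and the cause is unclear, restrict the main analysis to allele fractions at which the centres agree.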